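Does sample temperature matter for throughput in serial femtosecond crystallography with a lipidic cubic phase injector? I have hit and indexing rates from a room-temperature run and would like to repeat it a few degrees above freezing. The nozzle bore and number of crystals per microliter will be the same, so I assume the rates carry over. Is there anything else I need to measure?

Measure the stream's thickness where the pulses strike it, with the beam on. The bore alone does not set it. Warm material tends to snap off regularly, whereas cold, stiff material can flow out wider and collect into lumps. With more crystals along the beam path, you may see around twice the hits. A smaller fraction will index because patterns overlap, but you should generally finish with more indexed frames.

First make sure your lipid stays cubic, or none of this holds. Monoolein can crystallize below about 17 °C, while some isoprenoid lipids remain cubic to about 0 °C.

Next, average several dozen video measurements per temperature and calculate r, the cold diameter divided by the warm. From your warm hit fraction H, estimate the cold one as 1 − (1 − H)^r. Judge throughput by indexed frames per collected frame, remembering that single-crystal yield peaks near 63% hits.

The evidence is narrow, so verify the estimate with a short run, especially in vacuum or with different lipids or pulse conditions. Do not assume it transfers to synchrotrons, whose beams do not blast the stream apart.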